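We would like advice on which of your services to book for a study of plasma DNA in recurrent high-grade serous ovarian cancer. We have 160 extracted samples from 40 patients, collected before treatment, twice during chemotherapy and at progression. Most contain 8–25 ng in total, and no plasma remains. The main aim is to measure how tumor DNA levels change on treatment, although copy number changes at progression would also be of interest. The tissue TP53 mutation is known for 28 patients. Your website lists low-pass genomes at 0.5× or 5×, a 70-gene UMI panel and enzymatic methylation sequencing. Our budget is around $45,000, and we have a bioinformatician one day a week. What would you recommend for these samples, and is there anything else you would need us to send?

We'd recommend the 70-gene UMI panel for all 160 samples, with 0.5× genomes on the 80 baseline and progression samples. Nearly all these cancers carry a clonal TP53 mutation, which can be followed to a few tenths of a percent with your inputs. Low-pass sequencing loses sensitivity below about 3% tumor fraction, so it would miss many on-treatment samples. Baseline plasma should reveal the mutation in most of the other 12 patients.

As the DNA is irreplaceable, we'd aim to make one UMI library per sample and keep some before capture for the genomes, piloting four patients first. Reserve 5× for selected progression pairs needing finer detail. We'd skip methylation, which would consume DNA and your bioinformatician's time.

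Your budget allows about $280 per sample, so this needs confirming with a quote. If it falls short, we'd limit the genomes to pairs with a TP53 allele fraction above about 5%, then drop one on-treatment timepoint.

Please send us:

- A sample list with dates, concentrations, volumes, tube types and plasma volumes extracted, so we can report copies per mL.
- The 28 TP53 variants, so we can confirm panel coverage, and BRCA status.
- Buffy coat or germline DNA if available, because clonal hematopoiesis after chemotherapy can produce misleading TP53 mutations.
- Any tumor tissue from the remaining 12 patients.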